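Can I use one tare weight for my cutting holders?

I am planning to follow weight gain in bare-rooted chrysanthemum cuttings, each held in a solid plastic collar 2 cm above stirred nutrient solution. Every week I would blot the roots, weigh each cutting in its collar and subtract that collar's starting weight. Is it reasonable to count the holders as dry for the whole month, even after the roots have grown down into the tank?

Yes, that is reasonable, and subtracting the starting weight is the right method.

The time to worry is when cuttings sit in something absorbent. A peat cube hanging just above the solution can exceed 70% water by volume where chrysanthemum roots cling together across the gap, probably because they act as a wick. Other cubes can be much drier. With peat, you would need to inspect the roots in position, group the cubes by their connection to the liquid and measure moisture in each group. A fixed tare could make water in the cube look like plant growth.

Your cuttings are bare-rooted and your collars are solid plastic, so there is no porous material to take up solution. Even if a wet bundle runs right up to a collar, the collar cannot soak it up. Sorting the holders by root connection would add nothing.

Number the collars and weigh each once before fitting it. On weighing days, wipe off any surface drops, blot the roots in the same way each time, and subtract the original tare as planned.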